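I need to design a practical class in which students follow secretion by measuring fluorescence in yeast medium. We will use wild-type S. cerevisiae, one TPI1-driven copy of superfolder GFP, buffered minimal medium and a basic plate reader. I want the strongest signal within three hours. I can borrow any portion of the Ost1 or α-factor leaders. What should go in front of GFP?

My instinct is to combine the best entry signal with something that hurries the next stage. But that assumes each piece keeps its value in the other's company. If one removes the difficulty that made the other useful, I inherit only the side effects, and hurrying a stage that isn't limiting won't repay them.

The α-factor pro region is the doubtful piece. It benefits this GFP mostly by getting the finished chain into the ER, whereas Ost1 feeds the chain in as it is made. Its acceleration of ER exit buys nothing, probably because unassisted flow is adequate. Pichia handles the combination well, but our yeast can send more of it to the vacuole through Vps10, and nobody knows why. Students could spend the afternoon measuring a signal barely above background.

So I will put the Ost1 signal peptide straight onto mature GFP, with its cleavage site intact and no pro region, Kex2 site or spacer. Since other groups get mixed rankings with other cargoes, I will rehearse the three-hour experiment with this fusion, the hybrid and the full α-factor leader. A blot of pellets and supernatants should show which releases the most GFP of the right size, and the class will get that strain.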